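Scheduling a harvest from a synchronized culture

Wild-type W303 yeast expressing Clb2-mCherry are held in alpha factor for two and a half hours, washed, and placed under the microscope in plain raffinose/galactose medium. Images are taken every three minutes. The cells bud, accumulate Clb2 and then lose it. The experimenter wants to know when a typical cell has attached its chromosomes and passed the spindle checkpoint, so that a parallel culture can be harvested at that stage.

The start of Clb2 decline is a suitable marker for this purpose. It becomes misleading when yeast are released from a long arrest in a microtubule poison. Kinetochores then take up to an hour to reattach, and APC/C often switches on before they have finished. Alpha factor, however, holds cells in G1 without destroying their microtubules. The mitosis that follows is an ordinary one, in which attachment is prompt and precedes cyclin destruction. The existing movies are enough for the analysis.

1. Outline each cell in every frame, treating mother and bud as one object. Clb2 moves into the bud with the nucleus, so measuring the mother alone would confuse movement with destruction.

2. Subtract the background and calculate the mean fluorescence within the outline.

3. Smooth each trace over a few frames, using the same window throughout. A very wide window would blur the transition being timed.

4. Find the frame at which a sustained fall begins, ignoring isolated dips. Inspect some of the traces by eye to confirm that the chosen frames are sensible.

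5. Record that time relative to both the wash and bud emergence. The first interval sets the harvest schedule, while the second removes variation in how quickly cells leave G1.

6. List separately any cells that never bud, leave the field or have not begun degradation when filming ends, so that readers can see which cells the summary covers.

7. Report the median onset and its interquartile range, and repeat with independent cultures.

The median can be read in the usual way, as the time by which a typical cell has satisfied the checkpoint and activated APC/C. Grow the parallel culture in the same medium at the same temperature, check that it buds on the same schedule, and harvest it at that time.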